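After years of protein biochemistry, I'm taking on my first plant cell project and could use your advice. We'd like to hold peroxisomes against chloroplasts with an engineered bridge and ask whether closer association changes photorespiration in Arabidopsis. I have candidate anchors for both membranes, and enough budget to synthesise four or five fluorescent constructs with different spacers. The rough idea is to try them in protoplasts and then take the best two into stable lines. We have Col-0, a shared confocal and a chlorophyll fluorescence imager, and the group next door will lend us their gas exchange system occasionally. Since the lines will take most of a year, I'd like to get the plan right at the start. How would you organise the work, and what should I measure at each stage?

Your plan is sound, but I'd make the bridge inducible, for example with estradiol, since permanent tethering could affect growth and confound the physiology.

- In months 1 to 3, screen three spacers in protoplasts, spending the other two constructs on single-anchor controls. Use a monomeric fluorophore and a peroxisome marker. Measure the fraction of peroxisomes touching chloroplasts, contact duration and aggregation, in both light and darkness, because light already promotes association. Spacers may also change targeting and where peroxisomes sit, so score both, and compare constructs at similar bridge signal on peroxisomes rather than equal total expression.
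- In months 3 to 10, floral dip the best two and the controls. Native contacts could mask differences between bridges, though that's uncertain in plants. To check, also transform a line with weakened attachment, if available, and compare rescue. Screen about 20 T1 plants each, choose 3:1 segregation in T2, and keep three independent homozygous lines. Recheck contacts, targeting, expression and chloroplast light avoidance in leaves.
- With T3 plants, compare growth, Fv/Fm and PSII operating efficiency in air and after a shift to low CO2 or high light.
- Save gas exchange for CO2 compensation points and A/Ci curves at 21% and 2% oxygen, with about six plants per line. Add glycine and serine measurements from leaves frozen in the light.

Order a photorespiratory mutant such as hpr1 now to validate the assays while you wait. If protoplasts prove too fragile, screen in infiltrated Nicotiana benthamiana leaves, and if lifetime growth matters most, use constitutive UBQ10 expression. The convincing result is a bridge-dependent effect that fades at low oxygen or high CO2.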